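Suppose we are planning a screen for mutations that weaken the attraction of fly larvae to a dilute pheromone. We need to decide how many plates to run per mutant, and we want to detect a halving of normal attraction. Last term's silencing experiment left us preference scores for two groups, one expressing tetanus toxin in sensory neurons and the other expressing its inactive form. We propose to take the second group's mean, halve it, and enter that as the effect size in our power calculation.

Before you halve that number, ask whose behavior it describes. Inactive toxin can itself weaken attraction, leaving larvae somewhere between normal and silenced. Your effect size could then be too small, and you would budget for more plates than you need. No standard correction will fix this. Run both groups again beside matched larvae expressing neither toxin, using UAS-TNT with the driver's empty landing site. Call their mean B, and power the screen to detect B/2. Until you have B, treat last term's score as a possible underestimate of normal attraction.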